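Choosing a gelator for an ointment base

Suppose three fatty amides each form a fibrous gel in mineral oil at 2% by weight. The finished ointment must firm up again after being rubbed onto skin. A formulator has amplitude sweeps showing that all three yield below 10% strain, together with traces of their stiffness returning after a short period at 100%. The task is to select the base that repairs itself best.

Such traces arise when a network yields and then reconnects. G″ can exceed G′ while much of the structure probably remains intact, so a gel may heal almost completely after 100% strain yet lose most of its stiffness after several hundred percent. Rubbing imposes strains far above 100%, and the test must do so too.

Record a fresh sample's baseline, G′₀, at 1 Hz and a probe strain linear for every gel, typically 0.01–0.1%. Apply 100% for 3 minutes, then probe for 30 minutes. Continue in 100% increments to 700%, expressing each recovery as 100 × G′ / G′₀.

Because damage accumulates along this sequence, also test fresh samples at 100%, at 700% and wherever recovery fell to about half. Use three or four cycles of 10 minutes' shear and 50 minutes' rest. Inspect the edge, and confirm poor recovery with roughened plates.

Report mild and severe results, choosing mainly on the latter. Evidence for the 700% limit is slender, so treat it as a starting point and examine each base's own trend.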